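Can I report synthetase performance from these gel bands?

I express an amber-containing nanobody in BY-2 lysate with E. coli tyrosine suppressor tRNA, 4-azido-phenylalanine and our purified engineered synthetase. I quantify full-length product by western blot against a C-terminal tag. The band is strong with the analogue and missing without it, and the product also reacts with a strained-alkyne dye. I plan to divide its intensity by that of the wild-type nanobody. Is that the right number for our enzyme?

That ratio measures total suppression. To learn what your enzyme adds, you need a lane from a reaction with storage buffer replacing the synthetase and everything else unchanged.

BY-2 lysate can suppress amber codons with your tRNA and analogue alone, apparently using its own synthetases. That product would also be full length and vanish without the analogue. Click labeling cannot settle the matter, because the azide reacts the same way whichever enzyme loaded it.

Run replicate complete (C), synthetase-free (H) and wild-type (R) reactions on one blot, within its linear range. Keep your analogue-free lane, and subtract a no-template lane from every intensity. Report C/R, H/R and the gain, (C − H)/R. Claim activity only if C consistently exceeds H.

Matching bands could mean inactive enzyme or activity hidden by the host. If both are near wild type, reduce the analogue or tRNA and titrate the enzyme from zero.

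The host explanation rests on sparse fluorescence data, with no enzyme identified, so let your extra lane establish the size of the effect.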